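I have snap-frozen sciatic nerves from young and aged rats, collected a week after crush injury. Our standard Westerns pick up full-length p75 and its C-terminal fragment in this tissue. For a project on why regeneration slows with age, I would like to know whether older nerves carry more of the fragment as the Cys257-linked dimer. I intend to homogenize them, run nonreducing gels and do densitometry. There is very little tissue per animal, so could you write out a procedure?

The most important change is to load these samples with 1% β-mercaptoethanol. When reductant is absent, the fragment can form a heavy smear and yield little monomer, probably because it is held in aggregates. Either age group could then look richer in dimer than it is. The transmembrane linkage survives mild reduction that cleans up the lane, while the customary 5% puts it at risk.

1. Homogenize on ice in detergent lysis buffer with protease inhibitors and 10 mM iodoacetamide. This limits disulfide formation in the extract, but do not rely on it to stop smearing. Clarify and equalize protein concentrations.
2. Pool a little extract and test it at 0%, 1% and 5% β-mercaptoethanol, leaving unused wells between conditions. This is worth the tissue, because the recommended amount reflects a single laboratory's practice and may need adjusting for nerve.
3. Probe with an intracellular-domain antibody. At 1%, look for reduced smearing, monomer at 25–30 kDa and dimer around 50 kDa. Cut the concentration if dimer is lost, or nudge it up if the lane is still smeared.
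4. Establish the upper band's identity. It should collapse on complete reduction, and transfected cells should show it with wild-type fragment but not C257A.
5. Include a positive control, since a faint dimer may just mean scarce fragment. Treat p75-expressing cells with 10 µM compound E for 16 hours to accumulate it. This alters processing, so use it only to check detection.
6. Prepare every nerve at the selected concentration. For 1% final, mix three volumes of extract with one volume of 4× SDS buffer containing 4% β-mercaptoethanol. Avoid DTT, which can split purified dimers at 20 mM.
7. Standardize heating and the wait before loading, and put both ages on each gel.
8. Calculate dimer over monomer from unsaturated, background-subtracted bands. Publish the reductant concentration, and describe the outcome as a relative age difference, since it does not give the true proportion in nerve.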